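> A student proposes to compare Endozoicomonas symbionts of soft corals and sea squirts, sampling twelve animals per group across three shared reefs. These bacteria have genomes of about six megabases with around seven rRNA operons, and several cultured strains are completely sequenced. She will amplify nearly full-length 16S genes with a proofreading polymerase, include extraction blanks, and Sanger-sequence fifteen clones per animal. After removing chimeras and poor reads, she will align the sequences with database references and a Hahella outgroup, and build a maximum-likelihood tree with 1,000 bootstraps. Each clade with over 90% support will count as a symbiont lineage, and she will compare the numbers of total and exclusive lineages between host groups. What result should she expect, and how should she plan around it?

My first expectation is that she will find several well-supported clades, some apparently confined to each host group. I need to work out whether that would mean several symbionts.

Polymerase errors could add branches, but proofreading keeps them rare, and scattered errors seldom build supported clades. Blanks and chimera removal address two other sources of false diversity. Shared reefs largely keep geography from posing as host preference. Fifteen clones will miss rare types, which weakens claims of absence, but effort is equal and the common types should appear.

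The counting rule troubles me more. Reading a gene tree as a tree of organisms works when each organism contributes one sequence, or when its copies are practically identical. These bacteria carry about seven operons, and cloning pulls out individual copies. Direct sequencing of an isolate would blend them into a consensus, whereas her method separates them. My recollection is that Endozoicomonas copies can differ appreciably within a genome, though the operon number alone does not prove it.

If one strain carries two or three divergent versions, each will recur across animals and could form its own strongly supported clade. The bootstrap would be correctly reporting real sequence differences, so more replicates would not help. A single host-restricted strain could then become three exclusive lineages. Nor need the inflation cancel between groups, because their symbionts may differ in how much their copies vary. Even consistent co-occurrence would not distinguish sister copies from bacteria that live together.

The complete genomes let her test this before collecting anything. She should extract every 16S copy from each, trim them to her amplicon, and run them through her tree and counting rule. If each genome stays within one counted lineage, my worry shrinks considerably.

I think it more likely that some genomes will split, and that her raw totals and exclusive counts will overstate symbiont diversity. She should make that calibration first, then merge clades no more divergent than copies within a genome, and compare hosts using those conservative groups, accepting that closely related strains will remain unresolved.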